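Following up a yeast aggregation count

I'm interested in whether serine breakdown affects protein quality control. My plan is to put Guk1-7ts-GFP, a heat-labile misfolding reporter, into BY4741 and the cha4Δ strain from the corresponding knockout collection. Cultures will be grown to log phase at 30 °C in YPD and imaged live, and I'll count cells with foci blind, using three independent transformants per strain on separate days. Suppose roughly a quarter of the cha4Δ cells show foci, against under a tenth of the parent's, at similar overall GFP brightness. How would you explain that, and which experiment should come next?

Let's start with what this assay relies on. The reporter is used in ordinary laboratory yeast, where foci reflect its folding and clearance provided expression and temperature are comparable. We have that kind of yeast, one temperature and similar brightness, so simple overproduction is an unlikely explanation. We also need Cha4 to have a job in this medium. It activates CHA1, the serine and threonine deaminase gene, and YPD supplies both amino acids, so its loss could well matter.

The comparison also assumes that the strains differ only at CHA4. Collection strains can carry secondary mutations or extra chromosomes, and our three transformants would all inherit them. To explain the result, though, such a change would have to raise the fraction with foci more than 2.5-fold by itself. That is possible, particularly with aneuploidy, but we have no particular sign of it. I would rank it below the deletion and test it with a rescue.

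Then we have the step from CHA4 to serine. Losing CHA1 induction could raise threonine too, and Cha4 has other targets, so foci alone cannot identify the responsible metabolite. That limits the mechanism we can claim without undermining the phenotype.

Our best explanation is therefore that losing Cha4 reduces serine and threonine breakdown, and the resulting imbalance makes a marginally stable protein aggregate more or clear more slowly. Next we should put single-copy CHA4 under its own promoter back into the mutant, alongside empty-vector controls and CHA1 under a Cha4-independent promoter. Integrating these lets us stay in YPD. I expect CHA4 to bring foci back to around a tenth or less. If CHA1 does too, deficient catabolism is implicated, and we can measure intracellular serine and threonine and vary each in defined medium. If CHA4 fails to rescue, we remake the deletion before going further.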